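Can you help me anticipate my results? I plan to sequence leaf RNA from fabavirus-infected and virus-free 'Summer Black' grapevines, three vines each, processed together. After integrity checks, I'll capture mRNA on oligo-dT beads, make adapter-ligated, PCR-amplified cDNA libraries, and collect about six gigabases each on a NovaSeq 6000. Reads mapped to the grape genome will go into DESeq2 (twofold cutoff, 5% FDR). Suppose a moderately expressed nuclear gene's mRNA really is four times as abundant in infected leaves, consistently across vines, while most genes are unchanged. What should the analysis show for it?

If I imagine this gene coming out wrong despite good RNA integrity and tidy replicates, I need a step that treats infected samples differently without showing in those checks. Oligo-dT capture is a candidate, because fabavirus RNAs are polyadenylated and will be collected along with grape mRNA. They could take a share of the reads in infected libraries only.

However, viral reads will not map to the grape genome, and their presence dilutes all host transcripts together. DESeq2's median-of-ratios normalization corrects that when most genes are unchanged, as you specify. The remaining cost is depth. Six gigabases is roughly 20 million pairs of 150-base reads, so even if the virus took half, a moderately expressed gene should still have hundreds of counts. The virus would have to overwhelm the libraries to erase the signal, which is unlikely and would be obvious from the mapping rate.

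I also wonder about bias from ligation, PCR or mapping, especially since 'Summer Black' is a hybrid that differs from the reference. These steps do favour some sequences over others, but I am comparing the same transcript in the same cultivar, with samples processed together, so its recovery efficiency largely cancels. To pull a fourfold change below the cutoff, recovery would have to differ about twofold between groups for this particular gene. I see no reason for that with intact RNA and ordinary amplification.

I expect the gene to be called significantly upregulated in infected leaves, with a log2 fold change near 2 and an adjusted p-value below 0.05. The estimate will wobble somewhat, and may be slightly lower if you apply fold-change shrinkage, but a consistent fourfold rise at moderate expression should clear both thresholds with three vines per group.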